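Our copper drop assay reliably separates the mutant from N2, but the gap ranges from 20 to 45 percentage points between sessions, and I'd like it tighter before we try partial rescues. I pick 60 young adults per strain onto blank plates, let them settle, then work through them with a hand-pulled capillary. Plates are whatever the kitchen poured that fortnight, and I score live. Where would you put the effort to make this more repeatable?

I'd put the effort into the plates first. Their moisture changes considerably over a fortnight, altering both crawling and how the drop spreads and soaks in. Pour your own at a fixed volume, store them sealed at 4°C, bring them to room temperature overnight and dry them for a set time, say 30 minutes with lids off.

Then tighten these, in order:

- Equalize time off food. Avoidance changes after food removal, so your first and sixtieth worms aren't comparable. Transfer staggered groups of ten, rest each for 15 minutes and alternate coded strains.
- Standardize the drop. Use one capillary for both strains, match replacements by tip size, and dilute copper fresh from one stock into the same buffer.
- Match ages by picking L4s the previous day and keeping them at 20°C.

Much of your spread may simply be sampling, though. With 60 worms per strain scored once, the gap has a standard error of about eight or nine points, so a true gap of 32 could easily give 20 to 45. Compare old and fresh plates side by side over a few sessions, but expect scatter even with perfect technique.

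For partial rescues, plan on about 200 worms per group across four or five days to detect a 15-point improvement. Include day in the analysis and, with arrays, compare against nontransgenic siblings.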